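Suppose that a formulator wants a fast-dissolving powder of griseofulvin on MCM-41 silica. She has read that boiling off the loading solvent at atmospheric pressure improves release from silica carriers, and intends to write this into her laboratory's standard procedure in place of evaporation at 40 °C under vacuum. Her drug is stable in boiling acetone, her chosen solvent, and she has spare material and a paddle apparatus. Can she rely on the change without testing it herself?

No, she cannot. The advantage of boiling is established for fenofibrate at 30% in Syloid 244 FP, and she is changing both the drug and the silica. Her drug's heat stability makes boiling worth trying, while a direct comparison shows whether it helps.

The procedure starts from a single suspension, so that composition is the same throughout. Boil one portion with the evaporator vented, and evaporate the other by the existing 40 °C vacuum routine. Finish both with the same drying step. Then run three non-sink dissolution tests on each powder, sampling between 5 and 120 minutes. Diffraction cannot replace these tests, because an absence of crystals does not guarantee quick release.

Calculate the similarity factor, f2 = 50 log10[100/√(1 + D)], in which D is the mean squared difference in percent released across the sampling times.

She should change the procedure if boiling is faster with f2 under 50, and then measure release and crystallinity again on stored powder. With any other outcome, she should retain the cool process and explore solvent or loading.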